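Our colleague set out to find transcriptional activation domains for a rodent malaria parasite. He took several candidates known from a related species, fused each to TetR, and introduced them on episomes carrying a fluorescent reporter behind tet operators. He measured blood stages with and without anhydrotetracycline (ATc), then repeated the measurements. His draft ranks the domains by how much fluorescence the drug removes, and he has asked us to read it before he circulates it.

He should build a line expressing TetR with no added domain and judge every candidate by its excess over that line. ATc removes the whole protein from the operators, so his ranking includes whatever TetR does by itself. In Plasmodium berghei, that can be essentially all of a fusion's signal. Repeats reproduce this baseline faithfully, and success in a related species only earns a candidate a place on the shortlist.

We suggest the following revision.

1. Integrate TetR-only and each fusion as single copies at one locus, with identical promoters and reporter. Episome numbers vary between parasites, which confounds comparisons of brightness.
2. Add wild type to measure autofluorescence, a fusion line without operators to test operator dependence, and a constitutive reporter to give a scale. A scrambled domain cannot stand in for TetR-only, since scrambles can themselves activate.
3. Verify that the TetR proteins accumulate to similar levels.
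4. Read all lines at one stage, with and without ATc. Schizonts gated on DNA content are suitable.
5. Calculate fold activation from mean untreated fluorescence as (fusion − wild type) / (TetR-only − wild type). Should TetR-only sit close to wild type, give fusion minus TetR-only instead. Test each fusion against TetR-only across independent experiments.
6. Present ATc repression in its own column, as a description of the switch.

A candidate that significantly exceeds TetR-only can be called active. One that is comparable should be listed as making no detectable contribution, even if the drug silences it completely. If the draft must circulate before the new lines exist, it should claim ATc-repressible expression and leave the domains' contributions undetermined.

The evidence for this baseline comes from one reporter design, and its mechanism is unknown. It could be small with his construct, and the TetR-only line will tell him.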